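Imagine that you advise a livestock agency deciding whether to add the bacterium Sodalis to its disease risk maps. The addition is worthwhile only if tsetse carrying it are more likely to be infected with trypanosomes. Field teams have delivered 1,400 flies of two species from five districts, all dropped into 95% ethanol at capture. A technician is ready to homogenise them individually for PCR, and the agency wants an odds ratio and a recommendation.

Your recommendation depends most on what goes into the tube. Ask the technician to use only the head with its proboscis.

Why give up most of the fly? Tsetse feed about every three days or more, and swallowed trypanosome DNA reportedly lingers in the abdomen for as long as eight. In the head it is gone within about 24 hours. Multiply the fraction of infected meals by the detection window and divide by the feeding interval. If three meals in a hundred contain parasites, up to 8% of abdomens could test positive without infection, compared with 1% of heads. Those extra positives can drag a real odds ratio towards one, and you might reject a useful marker.

You may object that Sodalis and T. brucei live mainly elsewhere. But the head contains foregut and salivary ducts, and it yields both, along with T. vivax and T. congolense. T. brucei can reach several percent in heads, although dissected glands are typically under 1% positive.

At the bench, age each fly by wing fray, behead it with a fresh blade and save the body. Freeze the head in its tube in liquid nitrogen, crush it, and column-purify the DNA into about 60 µL. Amplify ITS1 for trypanosomes and the chromosomal haemolysin gene for Sodalis. Verify negatives with a tsetse PCR, sequence representative bands, and check apparent Sodalis absence by qPCR.

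Now fit one logistic regression per trypanosome species, using Sodalis status, sex, age and a combined district-and-fly-species factor. Pooling populations can manufacture an association. Leave out interactions unless positives are plentiful. Exponentiate the Sodalis coefficient, and base your advice on that odds ratio and its interval.

Tell the agency that head positivity only approximates infection, and that the clearance evidence is thin. Test some matching abdomens if you can, and dissect fresh flies if midgut establishment or maturity matters.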